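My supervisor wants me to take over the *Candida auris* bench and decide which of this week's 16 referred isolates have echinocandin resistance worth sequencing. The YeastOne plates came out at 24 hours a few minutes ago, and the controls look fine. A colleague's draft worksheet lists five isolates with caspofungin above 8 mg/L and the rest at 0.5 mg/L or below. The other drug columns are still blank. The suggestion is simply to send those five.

Before I accept that shortlist, what does "above 8" mean here? Presumably the row was pink all the way across. That shows metabolism, which wild-type *C. auris* can sustain even when caspofungin has checked its growth. Mutants give the same appearance, so the five could be any mixture of the two.

I need to see how much yeast is actually in those wells. With the magnifying mirror, I'll work up each of the five rows until growth is down by about 50% from the drug-free well, paying no attention to the pink. That concentration becomes the MIC, marked "read by growth." If the drop never comes, the original entry stands.

The blank columns should decide the sequencing. I'll fill in micafungin and anidulafungin by color for all 16, since judging those by growth risks missing mutants. Any isolate above 0.25 mg/L for either goes for *FKS1* sequencing, even if it is under the 4 mg/L breakpoint.

That cutoff is only a lightly tested screen, and my growth calls are subjective and off-label. I'll arrange a blinded second reader and a check against sequenced strains and reference microdilution.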